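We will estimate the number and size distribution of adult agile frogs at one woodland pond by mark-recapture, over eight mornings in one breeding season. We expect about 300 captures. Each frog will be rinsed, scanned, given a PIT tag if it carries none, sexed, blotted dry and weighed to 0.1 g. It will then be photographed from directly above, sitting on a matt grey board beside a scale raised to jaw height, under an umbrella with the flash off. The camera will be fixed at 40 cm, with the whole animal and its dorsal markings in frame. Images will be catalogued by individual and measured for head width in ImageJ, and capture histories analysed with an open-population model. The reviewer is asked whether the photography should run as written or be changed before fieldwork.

We should start with what the photographs have to deliver, which is a head width for each frog. The usual geometric error is a scale lying on the board while the feature sits above it. If we assume a jaw height of 1.5 cm, that would inflate widths by about 4% at a distance of 40 cm. Here the scale is raised to jaw height, so that error is largely removed, and a few millimetres of difference between frogs leaves only about 1%.

What about posture? A sitting frog has a bent back and a raised snout, which would trouble us if we were measuring body length. Head width runs across a rigid skull, however, and tilting the snout upwards does not foreshorten it. Glare could obscure the jaw outline, but blotted skin, a matt board, shade and no flash already deal with that.

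Next we might worry that agile frogs have rather faint dorsal markings, and that their colour can change during breeding. If we were recognizing individuals by pattern, missed matches could inflate the population estimate. But every frog is scanned and PIT tagged, so our capture histories do not depend on the pictures. Cataloguing by individual also lets us count each frog once in the size distribution, while recaptures give us repeat measurements for free.

Finally, could the extra handling harm frogs or alter recapture? They may jump and need repositioning, but a brief, shaded photograph on a breeding-season morning adds little to tagging and weighing. About 300 captures over eight mornings averages fewer than 40 a morning, which is manageable with a fixed camera.

None of these concerns exposes a gap in the method, and we can say with good confidence that the photography should run as written.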